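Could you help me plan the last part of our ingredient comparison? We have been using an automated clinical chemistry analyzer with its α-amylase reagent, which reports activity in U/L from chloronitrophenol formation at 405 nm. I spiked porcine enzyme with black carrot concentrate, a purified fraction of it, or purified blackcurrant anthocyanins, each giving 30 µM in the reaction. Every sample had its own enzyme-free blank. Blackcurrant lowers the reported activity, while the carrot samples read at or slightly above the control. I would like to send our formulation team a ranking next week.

Your analyzer produces U/L by multiplying an absorbance slope by a fixed factor, which assumes that chloronitrophenol gives the same signal in every mixture. Black carrot preparations, even purified ones, can inflate apparent release enough to conceal inhibition of around 10–25%. One unproven explanation is that accompanying compounds enhance the product's absorbance, which blanks without product cannot capture. Your carrot readings are therefore inconclusive, and those above the control are a warning.

Hold the ranking until you have rates from isothermal titration calorimetry.

1. Check the optics first. Leave each preparation at assay pH for an hour, staying at or below 50 µM. Run chloronitrophenol standards with and without it at matched pH. If the slopes differ, convert raw rates with the matching slope. This correction is unvalidated, so continue either way.
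2. Fill the calorimeter cell with about 1 mM substrate (S0), alone or with 100 µM anthocyanin, and equilibrate at 37 °C.
3. Make one enzyme injection, to about 5 nM. Follow baseline-corrected power P(t) back to baseline, adjusting the enzyme amount for the whole series so that inhibited runs finish.
4. Integrate to get cumulative heat Q(t) and total heat Qtot. Calculate v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).
5. Plot v against S. Inhibition gives lower initial power and a longer reaction. Confirm that total heat resembles the control's.
6. Repeat at 30 µM. This step separates optical interference from the effect of a higher dose. If inhibition appears there only by calorimetry, send the calorimetric ranking.

The masking may not occur everywhere, and labs disagree on how black carrot compares with cyanidin-3-glucoside even by calorimetry. Verify your anthocyanin concentrations and run that commercial standard alongside, with identical concentration, enzyme, substrate and pH. Report an order of potency only, since inhibition constants need a fuller concentration series.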